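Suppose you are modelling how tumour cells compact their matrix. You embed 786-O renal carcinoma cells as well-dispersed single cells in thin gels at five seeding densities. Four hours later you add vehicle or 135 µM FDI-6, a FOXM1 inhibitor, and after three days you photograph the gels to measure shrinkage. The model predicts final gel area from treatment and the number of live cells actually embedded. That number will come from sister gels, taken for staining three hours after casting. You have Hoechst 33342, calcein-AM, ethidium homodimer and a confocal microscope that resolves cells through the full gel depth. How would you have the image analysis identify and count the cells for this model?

The model needs the number of live cells embedded, measured three hours after casting. At that point, well-dispersed cells should still be mostly rounded and separate, with little division or compaction to bring them together.

Hoechst responds to DNA, so counting every nucleus would include cells killed during embedding. Calcein requires esterase activity and a membrane that retains the product, which is much closer to the required quantity. Ethidium homodimer marks nucleic acids behind damaged membranes, and can exclude dying cells that retain some green signal.

FDI-6 at 135 µM could conceivably contribute fluorescence, absorb light or precipitate. However, the sister gels are taken an hour before treatment, so it cannot affect these images. Any later killing belongs to the treatment effect and should not be folded into the starting count.

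Touching cells could merge into one calcein object, but that is mainly a problem in clumped or spread cultures. Renal carcinoma cells may export some dye, although modest dimming matters little when counting objects instead of summing brightness. Thin gels should stain throughout, and the microscope resolves their full depth. Small fluorescent fragments can be excluded by size. Counting slices separately would duplicate cells, while a projection would merge cells at different depths, so the stacks should be treated as volumes.

I would have the analysis segment calcein-positive cell bodies in three dimensions and count each cell-sized object lacking an ethidium-positive nucleus once. Counts from systematically spaced, full-depth fields would be scaled to the whole gel and averaged for each density and casting. As the one check, I would compare the automated result with a manual count in a few stacks at the highest density, using Hoechst to reveal merged or faint cells. I am confident that this ordinary live-cell count suits the model, and expect variation between sister gels to contribute more error than mistakes in identifying the cells.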